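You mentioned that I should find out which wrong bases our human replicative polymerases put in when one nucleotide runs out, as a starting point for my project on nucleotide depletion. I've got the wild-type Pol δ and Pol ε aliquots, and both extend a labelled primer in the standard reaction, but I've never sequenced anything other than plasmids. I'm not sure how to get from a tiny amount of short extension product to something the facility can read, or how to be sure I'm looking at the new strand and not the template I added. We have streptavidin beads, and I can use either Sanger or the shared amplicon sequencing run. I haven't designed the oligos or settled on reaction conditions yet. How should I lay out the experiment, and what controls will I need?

I'd use amplicon sequencing, since Sanger misses minority errors. Design a roughly 90 nucleotide, 3′ blocked template with test positions for each base followed by a reverse PCR site. Give the primer a 5′ biotin, a noncomplementary PCR handle and a 12 base random molecular barcode.

Start with 50 nM DNA, 20 nM polymerase and 100 µM dNTPs, dropping one to 1, 0.1 or 0 µM. After 15 minutes at 37°C, chase with all four so stalled strands become amplifiable. Check extension on a gel.

Capture on streptavidin, strip the template with 0.1 M NaOH, neutralise and amplify with the facility's adapters. A deliberate mismatch well upstream in the primer identifies new strand reads.

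Run triplicates, including balanced dNTPs for background errors, no polymerase for template carryover, and a synthetic product carrying a known substitution.

Without dGTP, Pol ε may readily pass template C, mainly inserting A. This varies between labs, so sequence an unchased sample too: A above background supports misincorporation, while G suggests contaminating dGTP.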